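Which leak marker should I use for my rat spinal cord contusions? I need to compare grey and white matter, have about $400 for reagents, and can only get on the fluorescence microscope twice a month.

I'd use the rat's own IgG, stained with DAB. It needs no injection, is largely excluded from healthy cord, and gives permanent slides on which you can compare grey and white matter with an ordinary microscope. An HRP-conjugated anti-rat IgG, DAB and blocking serum should just about fit your budget.

1. Include laminectomy-only shams and collect at a fixed time, with 24 hours a reasonable start for acute leakage.
2. Perfuse with heparinised saline until clear, then 4% paraformaldehyde. Postfix overnight, sink in 30% sucrose and cut 20 µm transverse cryosections. Paraffin also works.
3. Sample the epicentre and every millimetre for about 5 mm each way.
4. Quench with 0.3% hydrogen peroxide in methanol for 30 minutes, since red cells in the contusion also turn DAB brown. Confirm this worked on an injured section without antibody.
5. Block in 5% serum from the antibody's host species, then incubate overnight at 4°C. Try 1:200 and 1:500 first, then keep the dilution and DAB time fixed, with groups mixed in each batch.
6. Photograph without counterstain at fixed settings. In QuPath or Fiji, measure optical density and percentage area above a sham threshold separately for grey and white matter, treating each rat as one replicate.

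Stain adjacent sections with eriochrome cyanine or Luxol fast blue to draw the boundaries. These are often destroyed at the epicentre, so your best comparison may be 2 to 4 mm away. Score frank haemorrhage separately.

IgG shows leakage accumulated since injury. To ask whether the barrier is still open on a particular day, give 2% Evans blue at 2 mL/kg IV an hour before perfusion, and batch frozen sections for far-red imaging on your microscope days. For subtler leaks, fixable 3 or 10 kDa biotinylated dextran also has a DAB readout, but rat doses would quickly exhaust your budget.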